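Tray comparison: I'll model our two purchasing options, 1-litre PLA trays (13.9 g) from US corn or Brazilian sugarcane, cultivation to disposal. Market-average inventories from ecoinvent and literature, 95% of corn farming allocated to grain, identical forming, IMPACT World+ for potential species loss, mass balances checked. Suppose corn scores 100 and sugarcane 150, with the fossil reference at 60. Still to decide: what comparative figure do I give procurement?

The comparison depends on whether any step treats the two trays differently in a way that the model misses. Both crops supply sugar that is fermented to lactic acid and polymerised. At the same resin grade, drying, forming, food contact and disposal act on the same material, whatever its origin. Equal mass and volume therefore represent equal service. An error in these shared stages would move both totals together, altering the percentage somewhat while preserving the 50-point gap.

Allocation is one possible source of imbalance. Giving grain 100% of the farming burden instead of 95% would raise corn to at most about 105, leaving sugarcane roughly 43% higher. Giving grain a smaller share would widen the gap. This choice cannot reverse the ranking, provided that milling co-products and bagasse are handled consistently.

The larger uncertainty is upstream. Fertiliser, irrigation and land occupation affect ecosystems differently in different places, and mass balances cannot validate those impact factors. A particular plantation may also differ from its market average. Erasing the gap would require sugarcane's whole life-cycle score to fall by a third, or corn's to rise by half. That is possible for individual suppliers, but nothing given suggests that these are atypical, and market averages are the appropriate basis when the farms are unknown.

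The fossil tray provides context and is not a background to subtract. Dividing 90 by 40 would compare the excesses over a third product and overstate the difference between the two options.

Procurement should be told that the sugarcane tray has about 1.5 times the modelled potential species loss of the corn tray, or equivalently that choosing corn lowers this impact by about a third. The figure should be labelled as a market-average, cultivation-to-disposal estimate using IMPACT World+. Both options exceed the fossil reference on this indicator, at about 1.7 times for corn and 2.5 times for sugarcane.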